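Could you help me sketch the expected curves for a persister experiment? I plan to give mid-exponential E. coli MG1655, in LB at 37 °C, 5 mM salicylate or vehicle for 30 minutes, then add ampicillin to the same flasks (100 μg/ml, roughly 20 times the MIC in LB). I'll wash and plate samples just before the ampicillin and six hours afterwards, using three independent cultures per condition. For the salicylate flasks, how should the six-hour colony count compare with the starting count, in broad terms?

The way this could mislead you is if salicylate made the ampicillin dose nonlethal. Your vehicle flasks would die normally and your starting counts would look fine, yet the treated cells would survive through induced resistance. Salicylate does induce the mar response, reducing OmpF and increasing efflux, and it stays in your flasks throughout. However, it would need to raise the MIC nearly twentyfold, and the likely shift is roughly two- to fourfold. That leaves you about five to ten times above the MIC.

Ampicillin also needs growing cells, so complete growth arrest would protect the culture. At 5 mM in LB, though, salicylate only slows growth, which should delay lysis somewhat without preventing it over six hours.

I would therefore draw the salicylate six-hour count far below its starting count, with well over 90% killed and, as a rough estimate, a drop of two to four logs. Sketch both curves on a log axis as a steep fall followed by a shallow tail, with the salicylate curve perhaps falling more slowly and ending above the vehicle curve. The size of that gap is for your experiment to establish, and your two samples will measure overall survival without resolving the bend.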